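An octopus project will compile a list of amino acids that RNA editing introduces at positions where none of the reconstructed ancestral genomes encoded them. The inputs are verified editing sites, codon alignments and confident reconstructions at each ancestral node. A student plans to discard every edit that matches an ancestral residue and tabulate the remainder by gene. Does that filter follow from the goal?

Start with how each record arises. The genome supplies a codon containing A, editing converts that base to inosine, and translation reads it as G. Each site thus has an unedited residue u and an edited residue e. Reconstruction adds H, the set of residues encoded there in the ancestors.

An edit recodes when e differs from u, and is restorative when e also belongs to H. Membership in H shows past tolerance and nothing more. Discarding such sites therefore misleads when the question is how much editing is adaptive. That question calls for retaining them and examining substitutions to G, with checks on species sampling and ancestral editing calls, since laboratories' findings diverge.

This project asks only for residues absent from the ancestors. That condition is exactly that e lies outside H, so restorative sites fail by definition and no assumption about fitness enters.

The student should translate both codons, retain sites where e differs from u and lies outside H, and tabulate them by gene as planned.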